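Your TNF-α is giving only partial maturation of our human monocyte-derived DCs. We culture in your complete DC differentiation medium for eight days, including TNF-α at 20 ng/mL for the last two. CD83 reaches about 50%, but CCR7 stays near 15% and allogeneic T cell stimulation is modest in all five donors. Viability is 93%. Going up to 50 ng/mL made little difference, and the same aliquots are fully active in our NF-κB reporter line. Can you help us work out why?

The likeliest explanation is that IL-4 from the differentiation medium is still present during maturation. It drives differentiation but opposes TNF-α, lowering CCR7, CD83 and T cell stimulation. Your reporter result and flat dose response argue against inactive or insufficient protein, so I'd stay at 20 ng/mL and work through these possibilities.

1. Remove the IL-4 on day six. Collect the cells, including those floating, and wash two or three times in plain RPMI, since even 1 ng/mL can lower CCR7. Mature for 48 hours in RPMI with 10% serum, GM-CSF (1,000 U/mL) and TNF-α.
2. The cells may need additional signals, as TNF-α alone can be an incomplete stimulus. Add IL-1β (10 ng/mL), IL-6 (1,000 U/mL) and PGE2 (1 µg/mL) with the TNF-α for 24 to 48 hours. PGE2 promotes CCR7 and migration, and this cocktail commonly gives over 80% CD83-positive cells.
3. GM-CSF and IL-4 may be running low during differentiation. Residual CD14 and many firmly adherent cells would point to this. Replenish with fresh complete medium every two to three days, stopping before maturation.
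4. Staining may underestimate CCR7, although that wouldn't explain the T cell result. Try a bright fluorochrome at 37°C for 15 to 20 minutes, with fresh blood T cells as a positive control.

The quickest test is to split washed day-six cells from two donors into no stimulus, TNF-α alone, TNF-α plus PGE2, the full cocktail, and LPS (100 ng/mL) plus IFN-γ (20 ng/mL), all with GM-CSF and no IL-4. Run TNF-α in complete differentiation medium alongside, since the benefit of removing IL-4 varies by donor. Measure CD83, CCR7, CD86, HLA-DR and CD14 at 24 and 48 hours. If removing IL-4 is enough, you can simply adopt that, with the cocktail as your fallback. If only LPS with IFN-γ works, check the added cocktail components, especially the PGE2 stock. If nothing works, look at differentiation, and send us the medium lot number, feeding schedule and day-six flow plots so we can investigate with you.

The best final choice depends on your application. PGE2-matured cells migrate well but make little IL-12p70, so for Th1 priming, IFN-γ with LPS or R848 is usually better, with cells harvested by about 24 hours. Either way, wash the DCs thoroughly before adding T cells, because carried-over PGE2 suppresses proliferation.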